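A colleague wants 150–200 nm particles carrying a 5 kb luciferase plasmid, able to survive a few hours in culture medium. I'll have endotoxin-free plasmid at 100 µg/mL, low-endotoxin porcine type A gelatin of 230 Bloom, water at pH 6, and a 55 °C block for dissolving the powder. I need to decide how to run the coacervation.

Endotoxin would be most people's first question for cell work, but both ingredients are chosen with that in mind. What I notice is that one heater could conveniently serve for both dissolving and assembly. A chain molecule can lose its ordered structure when warmed, so a perfectly clear solution may still be in a poor state for building compact objects.

If I pipetted DNA into the tube on the block, it would meet gelatin that had lost its helices. Loose coils sound ideal for wrapping DNA, yet at 100:1 hot mixing more than doubles the diameter and greatly widens the distribution, perhaps because packing needs those helices. I suspect other ratios suffer too, so I might reject a whole screen and blame the gelatin.

I will therefore dissolve at 55 °C and bring both liquids to 37 °C before combining them. DNA goes into an equal volume of gelatin at 2–10 mg/mL, followed by a minute of hard vortexing. I'll choose a measured ratio slightly off charge neutrality, with a polydispersity index near 0.2.

Heat becomes useful once the particles exist. Four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C improve survival without a crosslinker, at least at 30:1. I'll apply those last, and count particles before and after four hours in medium.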